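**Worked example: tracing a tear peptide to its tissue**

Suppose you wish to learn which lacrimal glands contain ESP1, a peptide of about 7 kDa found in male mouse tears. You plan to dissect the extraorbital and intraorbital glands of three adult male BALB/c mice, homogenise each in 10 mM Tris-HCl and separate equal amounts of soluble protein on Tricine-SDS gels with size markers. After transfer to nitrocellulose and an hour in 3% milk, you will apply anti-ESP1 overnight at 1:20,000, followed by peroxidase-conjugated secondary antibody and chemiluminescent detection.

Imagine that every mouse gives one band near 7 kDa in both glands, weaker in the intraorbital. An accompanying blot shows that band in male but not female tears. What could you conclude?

ESP1 belongs to a family of small secreted peptides, so you might wonder whether the weaker intraorbital band is a relative recognised by the same antibody. Consider what that would require. The other protein would have to share an epitope, migrate with ESP1 on a gel suited to resolving small peptides, and be detected at high antibody dilution. Since these glands secrete into tears, it would also have to be male-specific or unsecreted to leave the female tear lane blank.

That combination is possible, but nothing here points to it. Each extract gives a single band of the expected size, matching a band with the expected sex difference in tears. Finding the same secretory product in two lacrimal glands is also biologically unsurprising. ESP1 is much the simplest identification.

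Because you loaded equal amounts of soluble protein, the weaker band indicates less ESP1 per unit of protein in the intraorbital gland. Agreement among all three mice makes a chance loading or transfer difference unlikely, although chemiluminescent intensity alone does not give a precise fold difference.

You can conclude that both the extraorbital and intraorbital lacrimal glands of adult male BALB/c mice contain ESP1, with a higher concentration in the extraorbital gland. Both are plausible contributors to the ESP1 in tears, and the larger, richer extraorbital gland is probably the main source.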